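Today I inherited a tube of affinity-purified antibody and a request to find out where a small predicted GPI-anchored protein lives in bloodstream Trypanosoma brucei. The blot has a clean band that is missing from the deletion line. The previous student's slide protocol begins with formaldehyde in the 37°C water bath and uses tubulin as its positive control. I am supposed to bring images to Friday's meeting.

A small anchored protein could sit well below the top of the variant surface glycoprotein (VSG) coat. If I fix warm, I may cross-link VSG over it and get an empty image that Triton cannot rescue. Tubulin would still look fine.

So I need cold cells before any fixative goes in. I will add five volumes of ice-cold PBS, pH 7.5, with 40 mM sucrose and 10 mM glucose, which discourages coat shedding. After pelleting and washing at 4°C, I will resuspend cold, add an equal volume of ice-cold 6% paraformaldehyde and wait 10 minutes at 0°C. Then I will wash twice, settle on poly-lysine, block for an hour in 5% BSA with 0.1 M methylamine, and stain.

The evidence covers few proteins, so I will image 0°C and 37°C preparations identically, with and without 0.1% Triton. My controls will be VSG, tubulin, coat-shielded ISG-70 and the deletion line. Signal needing cold but no detergent would suggest an external, shielded epitope. I would then check its position with a fluorescent fusion and its exposure by non-penetrating labelling.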